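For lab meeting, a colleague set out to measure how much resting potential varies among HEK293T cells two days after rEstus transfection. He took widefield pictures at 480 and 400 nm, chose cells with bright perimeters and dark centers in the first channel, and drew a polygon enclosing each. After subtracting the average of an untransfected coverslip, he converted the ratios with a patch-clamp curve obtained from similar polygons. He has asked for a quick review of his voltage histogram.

The histogram's width cannot yet be attributed to voltage. Those dark centers may hold sensor, presumably in endosomes and Golgi, that appears mainly at 400 nm and does not respond to surface potential. The more a polygon captures, the more depolarized that cell seems. His blank removes autofluorescence but no sensor light, while his calibration cancels only the typical internal contribution.

He can reuse the pictures. He should trace just the bright perimeter at 480 nm, trim it wherever the 400 nm view shows an adjoining spot, and measure exactly those pixels at both wavelengths. Dividing the background-corrected means gives F480/F400. The patched cells must be retraced too, and their sigmoid refitted, before he reads off voltages away from the plateaus.

How much this helps has not been well quantified, so he should check whether thickening the trace inward lowers the ratio. A coverslip treated with 1 µM gramicidin should also bunch around 0 mV. Any cell reading far above that deserves another look at 400 nm.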